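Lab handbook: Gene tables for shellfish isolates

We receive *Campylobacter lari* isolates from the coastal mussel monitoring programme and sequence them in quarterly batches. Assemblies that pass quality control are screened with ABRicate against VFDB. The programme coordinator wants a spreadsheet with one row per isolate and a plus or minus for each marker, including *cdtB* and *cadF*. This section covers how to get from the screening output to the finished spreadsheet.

Enter a minus only after showing that the search finds that gene in this species. In *Yersinia enterocolitica*, ABRicate with VFDB at 80% identity and 60% coverage can miss *ail* in every carrier while detecting other virulence genes and *Y. pseudotuberculosis ail*. A divergent reference is the likely but untested explanation. That does not establish a failure in *C. lari*, so check each marker as follows.

1. Look up which species supplied the reference in the installed database. A listed gene may be represented by a version too distant to pass the cutoff.
2. Run a known *C. lari* carrier with identical settings. This is the most important step, because a missed control makes every negative for that marker uninformative. Neither a *C. jejuni* control nor hits for other genes can show that our species' version is detectable.
3. Annotate the assemblies with Bakta and extract the candidates. Annotation uses protein similarity, so it can recover genes that a nucleotide screen misses. Searching with a *C. lari* reference is an alternative.
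4. Align the candidates to that same-species reference, because related proteins can receive similar names. Choose cutoffs that separate known carriers from non-carriers. Simply lowering them can admit the wrong genes.
5. Compare the calls with sequence type and associated markers, since inconsistencies expose missed calls. For example, finding *cdtA* and *cdtC* without *cdtB* warrants a look at the locus.
6. Enter "no hit, carriage undetermined" until the search is validated. Afterwards, give confirmed counts, methods, database version, thresholds and control results so that the coordinator can judge the negatives. Never call an isolate harmless because it lacks one marker.

If the database includes a same-species reference and the controls pass, the routine screen may be adequate for that gene.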